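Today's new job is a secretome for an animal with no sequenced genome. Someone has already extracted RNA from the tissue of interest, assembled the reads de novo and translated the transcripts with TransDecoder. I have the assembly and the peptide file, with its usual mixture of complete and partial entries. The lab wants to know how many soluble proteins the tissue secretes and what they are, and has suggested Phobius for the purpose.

My first thought is to keep whatever gets a signal peptide call, but that assumes the proteins begin in the right place. Nobody has checked. TransDecoder can reach too far upstream, either to an earlier methionine or right to the end of the transcript, so both complete and 5′-partial entries can carry residues the animal never makes. Behind that padding, a real signal peptide can look like a transmembrane helix to Phobius. Part of my answer may be sitting among the rejects.

So I need two passes. The first covers everything, partial entries included. From its output I pull the proteins that lack a signal peptide but have a helix starting in roughly the first 70 residues. For each, I walk back from the helix to the first methionine I meet and make that residue one, which keeps the hydrophobic core intact. I write down what I cut. If I meet no methionine, the entry is unresolved.

The cut sequences go through Phobius again, and an edit stands only if it yields a signal peptide. Those proteins join the first-pass positives with a permanent flag. Dropping anything that still has a helix comes last.

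Could I fool myself? Yes, because a true anchor can resemble a signal peptide once shortened, and I am working across a whole unfiltered proteome. I want homologs that start near my new methionine, no conservation in the piece I removed, and a second predictor agreeing on cleavage. If the lab has proteomics, a peptide from that piece argues for undoing the cut.

The support for this fix is only practical observation, and 70 is a guess. I will plot the rescued fraction by original helix position and look further in if it stays high at the limit. Dividing the rescues by the sum of rescues and first-pass positives estimates what one pass would have cost. I still cannot find unassembled signal peptides or proteins exported without one.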